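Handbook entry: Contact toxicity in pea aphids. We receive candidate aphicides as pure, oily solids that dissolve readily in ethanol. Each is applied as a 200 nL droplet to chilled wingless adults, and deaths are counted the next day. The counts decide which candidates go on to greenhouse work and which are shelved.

Contact mortality reflects delivery as well as toxicity. A fully dissolved lipophilic compound can look more than ten times weaker than it is when no surfactant is present.

1. Prepare ethanol containing 0.01% (v/v) Tween-80 by diluting a 1% stock hundredfold. This is the essential step, probably because it helps the dose spread over and enter waxy cuticle.
2. Make the top dose and all threefold dilutions in this vehicle, so that only the compound varies.
3. Treat controls with the same vehicle to reveal any harm it causes. Their mortality should remain under 10%.
4. Dose about ten aphids per level in each of three cohorts to capture batch variation. Correct the 24-hour counts for control deaths before fitting an LD50.
5. Before shelving a candidate, raising its dose or switching solvent, run equal doses with and without Tween-80, each with its own control. Killing seen only with Tween-80 means that formulation was limiting.
6. Record the vehicle, because potency depends on it.

Support comes mainly from one compound in psyllids, so use step 5 to confirm the benefit in aphids.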